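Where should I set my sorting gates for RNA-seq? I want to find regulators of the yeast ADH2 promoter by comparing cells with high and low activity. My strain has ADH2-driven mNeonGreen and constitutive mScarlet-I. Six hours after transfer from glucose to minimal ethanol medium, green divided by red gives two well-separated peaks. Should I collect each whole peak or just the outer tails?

Two peaks like these can arise because glucose withdrawal strongly acidifies only some cells. Their mNeonGreen dims while their mScarlet-I stays bright, despite the similar pKa values usually listed. Either gating scheme could therefore sort by pH, giving you a convincing gene list that reflects poor cell condition.

Before sequencing, put mScarlet-I behind ADH2 and verify its response to a known inducing condition. Gate out doublets and budded cells, then score activity as red fluorescence height divided by forward-scatter height. Avoid a green denominator, which would inflate the acidic cells' scores.

Take constitutive controls for both colors through the ethanol shift. Red should track scatter and give one peak after division. A split in constitutive green would undermine your original gates.

Also add pHluorin2 to the red strain, with no mNeonGreen present. A low ratio of violet-excited to blue-excited green emission identifies acidic cells. If red/scatter still varies beyond the control's spread, sort high and low cells at comparable pH. Otherwise, you may have no distinct promoter states to sequence.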